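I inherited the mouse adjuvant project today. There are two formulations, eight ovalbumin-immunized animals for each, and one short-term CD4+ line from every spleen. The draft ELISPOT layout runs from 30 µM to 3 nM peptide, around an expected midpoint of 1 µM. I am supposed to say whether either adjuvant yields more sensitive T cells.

I must extend the dilutions to 10 pM first. These lines are mixtures, so EC50 will follow the bulk of the responders, while a few very sensitive clones would only add a low-dose tail. For each mouse, I'll record the lowest dose at which unsubtracted counts still reach twice background, then compare formulations by Mann–Whitney. Bigger responses stay detectable longer, so I'll believe a difference only if backgrounds match and the tail survives scaling to each line's maximum. Support for this readout is slim, so I'll rerun several lines.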